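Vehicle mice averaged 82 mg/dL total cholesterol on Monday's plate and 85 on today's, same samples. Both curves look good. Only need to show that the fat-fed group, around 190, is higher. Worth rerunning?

No need to rerun. Your two means differ by under 4%, which is ordinary variation between plates, and the fat-fed group is more than twice as high either way. Compare the groups using values from the same plate where possible, count each mouse once, and move on.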